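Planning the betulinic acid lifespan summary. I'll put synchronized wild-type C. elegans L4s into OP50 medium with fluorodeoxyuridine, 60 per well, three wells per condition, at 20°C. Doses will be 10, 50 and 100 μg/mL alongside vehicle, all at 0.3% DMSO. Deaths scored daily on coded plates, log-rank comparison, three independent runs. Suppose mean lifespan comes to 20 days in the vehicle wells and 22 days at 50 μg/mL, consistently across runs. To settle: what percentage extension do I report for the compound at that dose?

My first thought is whether the DMSO does more than carry the compound, since it can alter worm lifespan. At 0.3% I'd expect little effect, and the vehicle wells receive the same amount, so any shift is already in the 20-day baseline. To create the two-day gap, it would have to act quite differently alongside betulinic acid, and I have no reason to expect that.

Next I consider the medium and plastic. Betulinic acid is very poorly water-soluble, so some will probably precipitate or stick to the wells and bacteria. That makes 50 μg/mL a nominal dose, but it doesn't change the survival difference measured at that dose.

Fluorodeoxyuridine also does more than block progeny, as it can affect stress responses and OP50 metabolism. Both arms share it, along with the food and daily handling, so it defines the conditions under which the result holds without invalidating the comparison.

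I'd therefore report a 10% extension of mean lifespan, calculated as (22 − 20)/20, at a nominal 50 μg/mL relative to the 0.3% DMSO vehicle, in fluorodeoxyuridine-containing OP50 medium at 20°C. No further solvent correction is needed.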